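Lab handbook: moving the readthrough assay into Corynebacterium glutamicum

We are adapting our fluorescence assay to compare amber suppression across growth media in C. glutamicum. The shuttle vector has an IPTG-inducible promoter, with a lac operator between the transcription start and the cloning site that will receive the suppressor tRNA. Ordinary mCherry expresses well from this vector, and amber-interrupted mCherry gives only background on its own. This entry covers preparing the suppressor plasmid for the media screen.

1. Mark everything transcribed ahead of the tRNA. Simple insertion leaves operator and polylinker RNA on its 5′ end, and such extensions can destroy activity. Good mCherry expression does not show that RNase P will trim them.
2. Preserve the operator's position, because repression depends on it.
3. Follow it with a hammerhead ribozyme whose 5′ arm complements the start of the tRNA. This element can cleave itself despite extra upstream RNA.
4. Assemble seamlessly, with the cut directly before the first mature tRNA base. This is the critical step, since intervening bases would remain on the product.
5. Add a trailer this host can process, then a terminator, because the 3′ end must also mature.
6. Read fluorescence per optical density with and without IPTG. Include a ribozyme-free plasmid to test need, a catalytic mutant to test dependence on cleavage, and a constitutive suppressor to verify the reporter.
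7. Finish these checks before screening media. Support comes from a single E. coli promoter–tRNA pairing, and using a natural tRNA leader instead has not been tested.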